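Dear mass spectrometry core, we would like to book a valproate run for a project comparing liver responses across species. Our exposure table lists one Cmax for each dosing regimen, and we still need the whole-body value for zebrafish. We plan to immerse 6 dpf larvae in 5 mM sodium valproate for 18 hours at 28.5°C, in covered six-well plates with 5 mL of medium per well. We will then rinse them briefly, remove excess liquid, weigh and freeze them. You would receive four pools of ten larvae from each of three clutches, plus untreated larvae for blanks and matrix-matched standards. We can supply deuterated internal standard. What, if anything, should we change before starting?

Let us follow what ends up in the tube. Ten larvae weigh only a few milligrams, and the instrument will count the valproate in and on them at the moment of freezing. One microlitre of bath contains five nanomoles, enough to add around a millimolar to the apparent tissue concentration. Your rinse and liquid removal should eliminate most of that, while keeping the rinse brief limits leakage.

Other compounds could contribute to the signal. Natural octanoate has the same mass as valproate, and valproate glucuronide can break down to the parent in the ion source. Routine chromatography should separate them, and your untreated larvae will reveal natural background. The deuterated standard and matched calibration address signal suppression. Three clutches provide reasonable replication.

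So the design should measure the concentration at 18 hours well. Your table, however, calls for the highest concentration reached. Those are equal only if the level rises throughout exposure or settles on a plateau.

A steady bath makes that plausible. Each well holds 25 micromoles, far more than the larvae can deplete, and the cover limits evaporation. Yet the larvae themselves may change. At six days they have a working, maturing liver and are using up their yolk, and prolonged exposure may alter metabolism and excretion. The internal level could therefore peak early and fall, though results on such a decline differ between labs. Twelve pools collected together could agree closely without revealing that, and spreading them over time costs no extra samples.

I would change the collection schedule, taking one pool from each clutch at 2, 5, 10 and 18 hours, each from its own well. Report the highest mean across clutches as the observed whole-body Cmax, with its time. As the one added check, send samples of the final rinse so that carryover can be estimated. An early peak is only a possibility, but I am fairly sure this schedule will give you a defensible table entry whether or not one occurs.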